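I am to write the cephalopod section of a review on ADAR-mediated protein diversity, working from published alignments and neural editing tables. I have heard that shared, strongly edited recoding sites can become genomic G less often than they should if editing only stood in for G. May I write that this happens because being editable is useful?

I can call that the likeliest reason, with constraint on surrounding sequence still in the running. The shortfall can occur in squid and cuttlefish, but labs conflict over whether recoding or synonymous edited sites reach G faster. Ancestry won't decide it, since an earlier G establishes only past tolerance. I'll recheck the direction under different species sets and ancestral editing rules. Keeping restorative sites, I'll then bound how many must prefer G if editability is worthless, and compare their expected substitutions with actual ones, using near and far background rates. My draft will say "probably useful at some sites" and mention the conflict.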